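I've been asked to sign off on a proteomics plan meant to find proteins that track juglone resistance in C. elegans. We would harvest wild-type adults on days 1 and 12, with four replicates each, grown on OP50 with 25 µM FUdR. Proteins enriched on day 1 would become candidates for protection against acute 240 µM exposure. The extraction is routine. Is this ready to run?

I notice that we never measure the trait. Age is serving as its proxy, which requires the two to move in a fixed direction together. If the trait has a hump, sorting samples by time can put the high and low labels on the wrong tubes.

Could that happen to us? Acute juglone resistance can be poorest on day 1 and best around day 3, with day 12 in between. Our protective candidates would then come from the more sensitive worms. Strong stress-gene induction on day 1 doesn't reassure me, because it needn't bring better survival. Those worms might take in more juglone, though that is untested, or some defenses might still be maturing.

So it isn't ready: I can't assume day 1 is the resistant baseline. I can't simply swap in day 3 either, because labs disagree about the early rise. First I'll test days 1, 3, 5, 8 and 12 under our conditions, on one fresh plate batch, scoring three biological replicates of twenty worms per age hourly. I'll run 2–4 mM paraquat and heat alongside to see whether the ranking extends beyond juglone. Then we'll harvest at day 1, the measured peak and day 12, and look for proteins that follow the survival curve we actually get.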